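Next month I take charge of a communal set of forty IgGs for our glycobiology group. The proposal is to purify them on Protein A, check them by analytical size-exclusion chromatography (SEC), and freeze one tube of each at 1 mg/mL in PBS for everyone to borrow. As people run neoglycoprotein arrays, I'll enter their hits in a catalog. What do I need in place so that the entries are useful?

A quickly assembled catalog would credit antibodies with specificities acquired in our freezer. The most borrowed tubes would fare worst, since false binding in plain PBS builds with each thaw, and they could still pass analytical SEC.

So there will be no communal tubes. Acid elution can create false hits too, so I'll neutralize promptly, run preparative SEC and measure concentrations. Then comes the step that matters most: one volume of 1 M trehalose per four of IgG, before anything is frozen. Albumin at 1% also helps, but people will want to label these. I'll record the diluted concentration and issue one-time aliquots from −80 °C.

At intake I'll array unfrozen, plain-frozen and trehalose-frozen samples beside a protein-specific control. I'll flag dinitrophenylated albumin, the α2-8, α2-4-linked Kdo trisaccharide and any other spot that freezing brings up. Suspect binding in unfrozen material means repurifying and retesting.

Nobody has established how well protection lasts over long storage, so I'll rerun older aliquots against their intake profiles. Each catalog entry will carry the clean unfrozen profile as its reference.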